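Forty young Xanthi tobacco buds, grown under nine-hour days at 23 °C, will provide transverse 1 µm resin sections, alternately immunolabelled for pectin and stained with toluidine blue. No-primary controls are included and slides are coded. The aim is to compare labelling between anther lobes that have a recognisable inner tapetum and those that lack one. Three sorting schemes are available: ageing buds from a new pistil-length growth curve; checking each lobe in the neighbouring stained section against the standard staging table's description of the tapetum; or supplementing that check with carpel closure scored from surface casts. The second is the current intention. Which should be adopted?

Nine-hour days at 23 °C set the plants' growth conditions, but may also shift the relation between bud size, organ length and anther development. That would matter if a standard table were used to infer tapetal state from external dimensions. Here it supplies only a description of the tissue, and each lobe is inspected directly. A change in developmental timing alters which buds contain an inner tapetum without making the description inapplicable.

Sectioning places the classification and the antibody signal on different slices. At 1 µm, however, neighbouring sections pass through largely the same cells, since tapetal cells are many times that thickness. Transverse cutting also displays the side of each lobe facing the connective, where the inner tapetum lies, and allows lobes that are out of step to be classified separately.

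Toluidine blue reveals anatomy but also binds acidic wall polymers, including pectin, which raises the possibility of sorting by the outcome. Yet the tapetum is recognised by cell position, shape and cytoplasmic appearance, so its identification does not depend on wall colour. The dye cannot mask epitopes because it is applied to a separate section. Fixation and resin may reduce antibody access, but both classes undergo the same processing, and cutting exposes their walls alike. No-primary controls reveal autofluorescence or nonspecific secondary binding, while coding limits the influence of expectations.

A pistil-length curve would require extra dissection to produce one indirect age for a whole bud, which cannot establish whether a particular lobe has a particular cell layer. Surface casting would add handling and possible damage to small buds, only to score an event in another organ. If carpel closure disagreed with the stained section, the section would still decide, because a recognisable inner tapetum is the very property that defines the groups.

Adopt the second scheme as intended, classifying each lobe from its neighbouring stained section.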